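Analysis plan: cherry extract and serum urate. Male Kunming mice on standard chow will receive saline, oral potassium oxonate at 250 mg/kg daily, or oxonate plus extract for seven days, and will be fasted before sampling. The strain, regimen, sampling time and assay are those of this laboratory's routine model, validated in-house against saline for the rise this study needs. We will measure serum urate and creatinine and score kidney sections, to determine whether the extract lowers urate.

Induction will use oxonate alone. We considered the known shortfall of oral dosing in ICR mice on standard chow, where 1.5 g/kg twice daily for up to three days leaves plasma urate without a detectable increase four hours afterward. Supplementary inosine is one remedy in that setting. The present study uses seven days of dosing in Kunming mice, which does raise serum urate, under conditions already validated here. No supplement is required.

Group sizes will be calculated from the model's established variance and the smallest reduction of interest. The primary contrast will be mean serum urate with oxonate plus extract minus that with oxonate alone, estimated from a linear model and reported with a 95% confidence interval. Because responses to oxonate differ from one laboratory to another, we will also report oxonate versus saline to verify induction in this cohort.

Kidney injury accompanies this regimen, so creatinine and blinded histology scores will be secondary outcomes. Any improvement in them will be reported without assuming that lower urate caused it. The study will proceed with the three groups specified.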